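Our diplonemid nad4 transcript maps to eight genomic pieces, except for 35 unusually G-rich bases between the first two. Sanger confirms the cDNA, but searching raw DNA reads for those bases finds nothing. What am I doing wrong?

Probably nothing. Those bases are most likely the edited end of a neighbouring piece. Diplonemid nad4 is known for densely clustered A-to-I and C-to-U editing, and inosine reads as G, so the genomic version is probably A-rich and too different for your search.

1. Align the 35 bases by eye, without gaps, with the DNA just after piece one and just before piece two. Either or both may contribute. If the only differences are genomic A opposite cDNA G, or C opposite T, the module is simply longer than annotated. Leftover Ts at the join may be appended Us.
2. If neither flank fits, look for a separate edited module. Convert G to A and C to T in both query and reads, and search both orientations with masking off.
3. Failing that, search shorter segments against your cassettes, in case several tiny modules are involved.

Partly edited RNA reads would support the match and can lead you back to the genomic sequence.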